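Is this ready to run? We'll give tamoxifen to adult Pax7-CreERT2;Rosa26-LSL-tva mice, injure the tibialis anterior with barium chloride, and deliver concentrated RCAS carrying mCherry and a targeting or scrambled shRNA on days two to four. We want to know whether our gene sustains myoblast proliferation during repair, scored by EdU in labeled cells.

Best answer: Whenever a sample is pushed into the state that a tool prefers, ask whether the push erases what you came to measure. That happens in quiescence experiments, where injuring muscle to help RCAS activates the very cells that should be resting.

There, repeated tail-vein doses of concentrated virus can label enough cells without injury. Controls are over 95% Pax7+ and under 5% MyoD+ at three weeks, so increased MyoD and fiber labeling can expose activation. Results vary among labs, so you would pilot that route before relying on it.

But the conflict needs a resting state worth protecting, and your question is about proliferation during repair. Injury creates the process you are studying, and its dividing myoblasts suit the vector. Run it as written, comparing the EdU+ fraction of labeled cells between targeting and scrambled mice.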